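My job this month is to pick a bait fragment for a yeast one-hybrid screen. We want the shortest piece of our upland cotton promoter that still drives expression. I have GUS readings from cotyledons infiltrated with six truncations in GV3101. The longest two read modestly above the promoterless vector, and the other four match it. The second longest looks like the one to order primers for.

I should repeat the series in LBA4404 before choosing any bait. In cotton cotyledons it can give around tenfold more signal than GV3101, so those four blanks may hide a shorter active fragment. That estimate has limited support, and my repeat will check it. I will use at least three seedlings per construct and subtract a promoterless LBA4404 control. However, LBA4404 and Silwet L-77 both promote wound transcription. If the decisive region contains W-boxes, I will confirm it using EHA105 with 0.01% Tween 20, or I could end up screening for infection regulators.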